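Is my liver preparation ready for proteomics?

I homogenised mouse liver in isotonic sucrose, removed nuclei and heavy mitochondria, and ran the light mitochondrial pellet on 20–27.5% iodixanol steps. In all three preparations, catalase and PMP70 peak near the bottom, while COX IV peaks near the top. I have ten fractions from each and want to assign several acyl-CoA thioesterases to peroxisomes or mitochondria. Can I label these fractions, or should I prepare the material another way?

Yes, label the fractions you have.

The time to reconsider a gradient is when it leaves your two organelles close together. That can happen with cultured human cells on 8–18% iodixanol, where finely stepped differential centrifugation may resolve them better, probably through size. Your markers, however, peak at opposite ends of the tube in every preparation. That is the expected behaviour of mouse liver after pelleting and a denser gradient, with peroxisomes banding denser. You have no overlap between this pair to fix.

Proceed in the usual way.

1. Blot the same fractions for endoplasmic reticulum and lysosomal markers, so that you know what else travels near each peak.
2. Recover and digest the protein, and quantify all ten fractions from each preparation in one isobaric multiplex.
3. Divide each protein's signal in each fraction by its total, so that its profile sums to one.
4. Choose several established markers per compartment, leaving out your thioesterases and anything known to occupy both organelles. Plot their profiles and principal components, including the later components.
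5. Using full profiles, divide the mean Euclidean distance between peroxisomal and mitochondrial markers by the mean distance within each set in turn. Both ratios should be well above one.
6. Merge any other classes that remain unresolved, train a classifier, and check cross-validated marker F1 scores.
7. Assign the enzymes that match a class consistently. Inspect any with two peaks individually, since they may reside in both organelles.

Iodixanol results vary between laboratories, and it is unclear how much of that comes from tissue, prefractionation or the gradient itself. Keep blotting both organelles' markers on new preparations, especially if you move to cultured cells.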